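Whenever a response has a threshold, testing at one customary setting can turn "not quite enough" into "nothing at all". Take bacteria engineered to remember a chemical pulse. The dose that works with continuous exposure can leave no memory after half an hour. Raise it fivefold and many cells remember, probably because their repressor shuts off sooner. The apparent inability belonged to the test conditions.

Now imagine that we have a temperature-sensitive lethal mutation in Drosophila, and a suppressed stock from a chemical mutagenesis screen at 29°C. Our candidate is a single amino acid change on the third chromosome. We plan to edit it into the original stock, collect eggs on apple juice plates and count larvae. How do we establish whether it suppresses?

Hatching is our switch, and 29°C is our customary setting. But that temperature was passed by an entire mutagenized genome, possibly with several variants contributing. Our lone edit, like the brief pulse, may push in the right direction without pushing far enough. We would see dead eggs and call it a bystander.

We cannot turn up an allele as we would an inducer, so we ease the temperature. In nematodes, a mere half degree can expose a rebuilt suppressor. For flies, we have to find out. Cool the parental stock in half-degree steps until some eggs hatch. Then compare parent, suppressed stock and independent edits at every step from there to 29°C, with identically timed shifts. If the edits beat the parent only at the cooler end, report a partial suppressor.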